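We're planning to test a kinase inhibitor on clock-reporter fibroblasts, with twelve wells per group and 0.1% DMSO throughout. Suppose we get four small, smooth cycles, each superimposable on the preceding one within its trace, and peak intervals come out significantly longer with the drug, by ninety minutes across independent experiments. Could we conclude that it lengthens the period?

Most people would ask about the solvent first, but your groups receive the same amount.

You are also relying on one measure, and repeats can agree merely by sharing an influence. Some attention scores agree between halves of a session yet retest poorly, probably because both halves catch the same temporary state. In weak circadian rhythms, replicates can likewise agree on lengthening by one landmark and on shortening by another.

For that to happen, though, the landmarks must drift relative to one another between cycles. If your cycles superimpose, they cannot: peaks, troughs and both crossings all recur at the same interval, however small the wave. So yes, on that result you could conclude that the reporter's period lengthens. Use the peak intervals, and report the ninety minutes with its confidence interval.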